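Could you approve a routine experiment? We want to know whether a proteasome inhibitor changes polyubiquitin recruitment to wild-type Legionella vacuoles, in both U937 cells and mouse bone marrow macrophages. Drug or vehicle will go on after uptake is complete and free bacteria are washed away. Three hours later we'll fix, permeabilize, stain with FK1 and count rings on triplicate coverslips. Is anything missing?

An effect on phagocytosis needn't concern you, because the drug arrives after uptake. Consider instead that both your treatment and your choice of cell may alter the field against which you read the result. Raising the signal everywhere makes a local accumulation harder to recognize, even when none of it has gone.

FK1 stains polyubiquitinated proteins in the cytosol, and blocking the proteasome makes them accumulate. Rings could fade from view, and you'd report that the drug reduces recruitment, perhaps more in one host. I only suspect this for treated cells. Untreated, both types can usually be scored intact, with around 55–80% positive, though labs have had conflicting results on masking in U937.

Check it by starting with intact cells and pairing wild type with dotA in each host, with and without drug. Keep imaging settings identical and unsaturated, and ask whether the excess rim intensity of vehicle-treated cells would be visible against treated cytosol. A secondary-only slide can't tell you that. If the controls remain distinct, count as planned.

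If bright cytosol overwhelms the wild-type rings, isolate vacuoles from every arm. Break the cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, remove nuclei at low speed, and spin the supernatant onto coated coverslips before fixing and staining. Count at least 100 membrane-marked vacuoles per replicate, and confirm that vehicle-treated mouse cells score much as they do intact while dotA remains negative.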